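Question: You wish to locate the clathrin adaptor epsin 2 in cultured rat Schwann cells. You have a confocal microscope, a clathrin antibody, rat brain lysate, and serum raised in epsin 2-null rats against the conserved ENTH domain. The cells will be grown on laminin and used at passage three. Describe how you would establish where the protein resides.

Model answer: The task is to single out one protein from a group with similar structures and destinations, in cells where their proportions are unstated. Antibody signal reflects amount as well as affinity. A minor reaction with an abundant paralog can thus produce just the expected pattern when the target is scarce.

Epsin 1 also has an ENTH domain and occupies clathrin-coated pits. If it predominates in Schwann cells, puncta overlapping clathrin could be wrongly assigned to epsin 2. Whether this serum behaves that way has to be tested.

The rats' retention of their other epsins is not evidence of specificity, since immunization can overcome tolerance to paralogs. I would first blot passage-three Schwann cells beside brain for every epsin, with about 2–8 ng of purified standards next to 25 µg of lysate, because expression in brain cannot stand in for expression in these cultures. If epsin 2 were undetectable, I would choose other cells. Otherwise, I would stain control cells and verified knockdowns of epsin 2 and each expressed paralog identically. If a paralog contributed, I would adsorb the serum against that purified protein and repeat the comparison, assigning to epsin 2 only the puncta that depend on its presence.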